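A rule modelled on typical positives makes its mistakes among the small and the weak.

In the cortex, inhibitory synapses are commonly recognised by the scaffold protein gephyrin. Some real synapses show none, and their terminals tend to be small. Requiring it lowers the count and makes the average terminal look larger than it is.

In HIV research, an antibody is commonly credited with activity against a strain only if it halves infection. One that levels off at a third is scored as inactive, so its range is understated. In both cases, the rejects contain a whole class of true positives.

**Worked case**

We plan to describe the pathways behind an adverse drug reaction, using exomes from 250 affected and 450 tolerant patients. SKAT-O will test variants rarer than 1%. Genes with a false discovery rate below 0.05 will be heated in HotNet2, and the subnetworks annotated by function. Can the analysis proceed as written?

The plan demands strength on one measure before consulting a second, so its survivors will be few and unrepresentative. The FDR cutoff acts as the gephyrin requirement does, while causal genes with modest evidence resemble partly inhibited strains. Since diffusion cannot adequately warm excluded genes, the reaction would seem to depend on a few strong genes even if a broader module were responsible. With fewer than 20 inputs, the program may fail outright.

The selection needs revising, but only so far, because HotNet2 is a filter that also passes some highly ranked null genes. Simulations support the following compromise. Convert all p-values to q-values and keep network genes with q < 0.5. Usually fewer than 20 qualify, in which case take the top 20, significant or not. Avoid the unstable local FDR inflection, and do not extend to 50 or 100 genes, where precision can fall below 50%. Assign the chosen genes −log p and all others zero.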